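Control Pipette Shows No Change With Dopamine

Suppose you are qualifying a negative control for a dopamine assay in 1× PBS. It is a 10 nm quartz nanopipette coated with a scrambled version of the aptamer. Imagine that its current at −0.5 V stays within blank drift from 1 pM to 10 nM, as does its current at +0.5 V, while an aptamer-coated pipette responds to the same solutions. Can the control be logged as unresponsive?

Yes. This is how a scrambled control should behave, and nothing needs repairing.

A flat reading misleads when it comes from negative bias alone. In quartz tips of this width in PBS, the dopamine aptamer gives its response on the low-current branch, with the pipette positive relative to the bath. Its current there falls by roughly a tenth at saturation. Someone inspecting only the larger current at negative bias could therefore mistake a functioning sensor for an inert one.

Your control, however, is also steady at +0.5 V, exactly where a dopamine response would appear. The series extends beyond the roughly 1 nM that saturates the real sensor, and the responding aptamer pipette shows that the solutions contain dopamine. Recognition depends on the sequence, so scrambled DNA is expected to give a negligible change.

There is no reason to recoat the tip or extend the titration. File its readings with the blank drift, log it as unresponsive over the tested range, and use it as the assay's negative control.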